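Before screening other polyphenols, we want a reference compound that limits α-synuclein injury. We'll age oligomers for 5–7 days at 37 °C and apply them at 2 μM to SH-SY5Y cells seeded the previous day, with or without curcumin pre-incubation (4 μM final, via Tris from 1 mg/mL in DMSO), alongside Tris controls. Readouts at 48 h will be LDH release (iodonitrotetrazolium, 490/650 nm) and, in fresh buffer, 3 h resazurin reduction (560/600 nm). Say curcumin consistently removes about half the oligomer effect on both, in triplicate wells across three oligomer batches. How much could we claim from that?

Let's follow the curcumin from the tube. At 1 mg/mL the stock is about 2.7 mM, so reaching 4 μM leaves roughly 0.15% DMSO. Our Tris controls lack that solvent, but SH-SY5Y cells generally tolerate this much, and 4 μM curcumin is below its usual toxic range. Any mild injury would also tend to hide protection. Along the way, some curcumin sticks to plastic, binds protein or oxidises, so our dose is nominal and breakdown products may contribute.

Could what remains fake the readouts? Some travels with the supernatant into the LDH assay. Curcumin absorbs mainly near 425 nm, and its tail at 490 nm should add roughly 0.01 absorbance or less, in the direction of more apparent damage. For resazurin, we leave most of it behind with the old medium, and the cell-associated remainder has little optical effect at 560/600 nm and little reducing capacity beside three hours of metabolism. To mimic rescue, we would need one artefact lowering LDH activity and another raising resazurin reduction, each by half the oligomer effect. That is unlikely at this dose.

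Now we follow the oligomers. Curcumin may bind or remodel them, reduce their contact with membranes, or help the cells withstand them. All these routes end in less leaked enzyme and more retained metabolism, so we cannot tell them apart, but each counts as limiting injury for our purpose.

We can therefore claim that 4 μM curcumin, applied this way, reproducibly reduces oligomer-induced membrane damage and loss of metabolic activity by about half in SH-SY5Y cells at 48 hours. That makes it a suitable reference compound, without establishing a mechanism or protection in mature neurons or animals. In the screen itself, we should include matched DMSO and compound-only wells, since other polyphenols may need higher doses or interfere more strongly with the dyes.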